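A fly physiologist would naturally assume that a gene is essential if its mutant's nerves cannot compensate for partly blocked muscle receptors. Yet some mutants fail in the customary low-calcium solution and succeed at physiological calcium, while normal animals manage both. The mechanism is unknown, but a standard condition can evidently handicap just one side of a comparison.

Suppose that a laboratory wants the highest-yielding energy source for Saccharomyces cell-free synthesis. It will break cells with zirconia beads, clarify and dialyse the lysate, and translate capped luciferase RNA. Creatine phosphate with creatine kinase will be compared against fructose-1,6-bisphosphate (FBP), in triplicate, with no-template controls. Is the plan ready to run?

Here too, candidates with different needs meet only one condition, which may conceal what one can do. Dialysis corresponds to low calcium, and the self-contained creatine system to the normal fly. FBP resembles the mutant: it relies on glycolysis, which probably needs molecules that dialysis removes, so it risks being underrated.

The plan needs an undialysed arm. Limited evidence in Pichia indicates that omitting desalting can turn FBP from loser to roughly twofold winner. Restoring NAD and phosphate appears not to do this, and NAD can reduce yield in crude lysate. Whether FBP also wins in Saccharomyces is unknown. Therefore reserve half the lysate before dialysis, try both sources in each half, starting at 20 mM with 35% lysate, and tune each separately before choosing.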